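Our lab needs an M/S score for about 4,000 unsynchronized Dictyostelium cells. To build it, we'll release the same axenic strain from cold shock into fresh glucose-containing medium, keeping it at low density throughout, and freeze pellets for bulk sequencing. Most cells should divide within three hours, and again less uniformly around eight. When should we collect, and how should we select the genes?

Many would worry about nutrients running out during a long collection, but a dilute culture in fresh medium should stay well fed.

The harder issue is that your best landmark is an outward event that comes just after a disturbance. Cells commonly transcribe what they need in advance, so by the time they act, their RNA may have moved on. Acting in unison also doesn't guarantee that they are expressing what undisturbed cells would.

Your first division is that landmark. Some mitotic genes peak at 1 hour, but few of the M/S markers of unperturbed cells join them, probably because cold alters that cycle. By 3 hours, G2 growth genes are peaking. A signature centered on this wave could give its highest scores to growing cells.

Build yours from the hours preceding the second division. Collect every hour for about 10 hours, provisionally calling 5–7 hours M/S and 3 hours G2, with 0–2 hours omitted from the contrast. Express each well-detected gene as a percentage of its summed normalized expression, keep those whose maximum exceeds their median by more than 1.5 median absolute deviations, and bin them by peak hour.

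Separately, cluster your single cells and find markers, with AUC above 0.8, for the cytokinesis and translation clusters. Since the timings aren't firmly established, let hypergeometric overlaps between markers and bins fix the windows, using genes measured in both datasets as background. Then keep genes that peak in the M/S window and are significantly higher there than in the G2 reference.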